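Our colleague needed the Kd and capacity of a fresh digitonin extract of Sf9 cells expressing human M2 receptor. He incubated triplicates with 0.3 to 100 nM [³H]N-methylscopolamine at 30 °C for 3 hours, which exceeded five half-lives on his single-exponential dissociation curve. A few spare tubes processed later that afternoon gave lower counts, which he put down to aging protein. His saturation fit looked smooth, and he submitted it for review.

The assay should be repeated with a 15-hour incubation. This preparation overshoots at about 20 minutes and then settles, holding steady between 9 and 21 hours. His lower afternoon counts probably reflect redistribution toward weaker binding, which single-exponential dissociation cannot exclude. The 3-hour fit therefore inflates affinity, capacity, or both.

To check, he should follow 1, 10, and 100 nM radioligand closely for an hour, then at 3, 6, 9, 15, and 21 hours. A lasting, nonzero plateau would favor redistribution, while continued loss would support his explanation of aging protein.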